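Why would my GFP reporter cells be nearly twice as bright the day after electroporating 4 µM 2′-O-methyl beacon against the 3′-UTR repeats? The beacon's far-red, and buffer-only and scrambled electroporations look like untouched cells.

Most likely the bound beacon is stabilizing the mRNA. At a few micromolar, these probes can raise both RNA and protein in some lines, though the mechanism isn't settled. 2′-O-methyl duplexes don't recruit RNase H, and coating the 3′ UTR can block decay factors or miRNAs. It could also be relieving translational repression. Your controls argue against electroporation stress or a general oligo effect.

Run RT-qPCR on the GFP coding region in beacon and scrambled cells. Roughly doubled RNA points to stabilization, which a 0 to 8 hour actinomycin D chase can confirm, while unchanged RNA points to translation. Include a reporter without repeats, since brightening there would mean an off-target effect.

For either mechanism, try 0.2, 0.4 and 0.8 µM, since detection can plateau below the dose that raises expression. Keep the lowest dose giving full spot counts, image within five hours, and recheck RNA and GFP against buffer-only cells the next day. If either still rises, use smFISH on untreated cells for abundance and keep beacons for short tracking experiments.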